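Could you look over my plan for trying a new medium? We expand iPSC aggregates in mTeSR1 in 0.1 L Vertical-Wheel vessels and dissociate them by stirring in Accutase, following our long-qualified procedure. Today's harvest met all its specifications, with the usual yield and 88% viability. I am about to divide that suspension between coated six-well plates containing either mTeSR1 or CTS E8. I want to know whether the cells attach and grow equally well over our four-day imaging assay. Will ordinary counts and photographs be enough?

Yes, an ordinary side-by-side plating will answer this. Extra care is needed when aggregates grow in an unfamiliar medium and are then stirred in enzyme. Such a harvest can lose a large share of its cells, possibly through shear, without much change in viability. Your aggregates grew in the established medium, and the cells will meet the new one only after the stirring is over. It cannot have affected the harvest, and both groups start from the same suspension.

Go ahead as follows.

1. Mix the suspension gently and count it in triplicate. Divide the viable cells wanted per well by the viable concentration to get the volume needed for each well.
2. Pellet two equal portions and resuspend one in each medium. Give both the same ROCK inhibitor treatment that you normally use for single cells.
3. Seed at least three wells per medium for each counting day, keeping the coating, density, and volume the same. Remix between wells so that settling does not favor one group.
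4. At about 24 hours, rinse away the floating cells, detach the first set of wells by your normal plate method, and count. Divide viable attached cells by viable cells seeded to estimate plating efficiency.
5. Feed the other wells on the same schedule and photograph them daily, watching for lifting or differentiation.
6. On day 4, detach and count those wells, checking under the microscope that the surface is clear. Divide by the day 1 count to separate later growth from initial attachment.
7. Repeat with independent harvests before choosing, since wells from one suspension are only technical replicates.

You can read a consistent difference as an effect of the medium under these plating conditions. The conclusion will apply to cells switched directly into it for a short static assay, which is the use you have in mind.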